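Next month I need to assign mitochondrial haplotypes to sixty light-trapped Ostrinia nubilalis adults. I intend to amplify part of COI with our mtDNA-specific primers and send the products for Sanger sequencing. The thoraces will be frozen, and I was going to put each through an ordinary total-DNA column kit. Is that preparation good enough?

Yes, it is. Choosing a centrifuge fraction matters when you are enriching mitochondrial DNA to sequence it directly. In that work, this moth's 6,000 × g pellet carries abundant nuclear DNA, so you would pellet its supernatant at 13,000 × g. Your mtDNA-specific primers already select the target, however, and fractionating would only add labor and lose template. Extract total DNA with your kit, amplify COI alongside a no-template control, and sequence the cleaned products in both directions to call your haplotypes.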